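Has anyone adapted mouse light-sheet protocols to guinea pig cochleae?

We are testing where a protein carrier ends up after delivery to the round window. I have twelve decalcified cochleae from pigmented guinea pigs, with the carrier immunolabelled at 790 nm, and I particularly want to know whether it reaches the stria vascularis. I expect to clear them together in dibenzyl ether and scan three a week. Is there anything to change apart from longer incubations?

Yes, shorten the wait after clearing. In mouse cochleae, more than one to two weeks in dibenzyl ether brings on strial fluorescence unrelated to the antibody, at 647 nm and above all at 790 nm. It can be brighter than genuine label, so you might report delivery where none occurred. Dye stability tells you nothing about this, and neighbouring tissue cannot supply the right background correction.

Clear only the three cochleae due next, and scan them within a week of immersion. Otherwise, take them from a graded ethanol series directly into ethyl cinnamate, leave them at least overnight, and keep them in a dark cupboard at room temperature. Mouse samples stay stable that way for several weeks, but retain more pigment, so test strial detection first. Whichever you choose, skip the shaker to protect the organ of Corti.

These timings are not established for guinea pigs. Image a no-primary cochlea just after clearing and again at each session, plotting each region by channel. Keep your storage shorter than the time at which its stria starts brightening.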